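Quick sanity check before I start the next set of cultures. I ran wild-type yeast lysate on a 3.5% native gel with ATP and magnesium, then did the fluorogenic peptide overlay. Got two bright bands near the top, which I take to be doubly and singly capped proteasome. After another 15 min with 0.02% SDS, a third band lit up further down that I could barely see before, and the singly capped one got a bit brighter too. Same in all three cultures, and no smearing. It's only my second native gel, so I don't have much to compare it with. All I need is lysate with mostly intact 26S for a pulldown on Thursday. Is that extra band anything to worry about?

No, that's what a healthy lysate looks like. The lower band is free 20S core particle, which is normally present in yeast. Its gate is mostly closed, so it barely cleaves the peptide until SDS opens it. The singly capped band brightens for the same reason, since it has one uncapped end.

Two strong capped bands with no smearing in all three cultures is just what you need, so go ahead and start the next set. For Thursday, prepare the lysate the same way, keep it cold, and include fresh ATP and magnesium (typically 1 mM and 5 mM) in the washes as well as the lysis buffer. Keep NaCl at about 100 mM or below, since high salt loosens the caps.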